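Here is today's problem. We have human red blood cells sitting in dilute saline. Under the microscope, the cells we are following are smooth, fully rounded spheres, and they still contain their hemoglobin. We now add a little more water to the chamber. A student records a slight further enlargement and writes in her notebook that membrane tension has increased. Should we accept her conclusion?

Swelling stretches a membrane appreciably only once its accessible spare area has run out. Remember the neutrophil, with enough folds to roughly double its surface. It can swell substantially with no detectable rise in tether force, so neither its size nor its altered behavior tells you that tension rose. Different groups report different outcomes there, so pull tethers before and after if you ever work with such cells.

Now look at our starting point. Red cells have no comparable store of folds, and these have already used up the slack in their disc shape. They are spheres. We accept her conclusion and calculate as usual.

The area ratio is the volume ratio raised to the two-thirds power. Suppose volume grows by 1.5%. Area then grows by 1%. Multiply by a stretching modulus of a few hundred millinewtons per meter, and you get a rise of a few millinewtons per meter. Check that the hemoglobin stays inside, because just a few percent of area strain will rupture these cells.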